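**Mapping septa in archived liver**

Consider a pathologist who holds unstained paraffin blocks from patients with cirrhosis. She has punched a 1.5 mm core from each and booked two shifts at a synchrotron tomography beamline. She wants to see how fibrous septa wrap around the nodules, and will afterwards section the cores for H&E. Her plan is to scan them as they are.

Scan the cores in their wax and reconstruct with phase retrieval, as planned. Weak contrast in paraffin-embedded liver is chiefly a concern on laboratory scanners, which have limited flux and coherence. There, a failed paraffin pilot can justify freeze-drying fixed tissue before scanning and histology, despite shrinkage to roughly 30% of its volume. These cores are going to a synchrotron, whose bright, coherent beam makes paraffin a reasonable choice. Because results vary among facilities, compare the first reconstruction with a stained section from that core, then continue with routine histology.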